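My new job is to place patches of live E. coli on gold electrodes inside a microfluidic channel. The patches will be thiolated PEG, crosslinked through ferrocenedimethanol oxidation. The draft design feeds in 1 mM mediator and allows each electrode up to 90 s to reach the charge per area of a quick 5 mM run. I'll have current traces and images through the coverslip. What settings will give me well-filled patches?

Charge can flow without building much cell-laden gel. On indium tin oxide, 0.5–2 mM traps few E. coli within two minutes, while 5 mM works well. My gold channel is a different setup, so I need to check it directly.

I'll start at 5 mM, then run 1 mM to the same charge with the same cells and delay after loading. After rinsing, I'll compare thickness and cell signal by confocal. If both match, 1 mM stays. If its patches are much poorer, I'll enrich the mediator feed instead of lengthening the run.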